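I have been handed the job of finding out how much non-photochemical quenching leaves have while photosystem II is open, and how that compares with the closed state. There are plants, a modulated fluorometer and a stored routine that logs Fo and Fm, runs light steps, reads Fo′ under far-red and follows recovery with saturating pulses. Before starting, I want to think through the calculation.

My answer will rest on a tiny gap between Fo and Fo′, so what else changes between those readings? The far-red comes on. If that also pushes up the measuring light, as it can in some instruments, Fo′ will read high and I will miss real quenching.

I cannot test this on a leaf, whose centres respond to far-red. I need an inert fluorescent target, plus a non-fluorescent blank for offsets. The target's on/off ratio becomes my divisor for every far-red reading.

Next I will take photosystem I off all signals, trying values around 30% of Fo. Open-centre quenching is then (Fo/Fo′ − 1) × Fm/Fo. Forgetting that last factor would cost me fivefold or more.

I still worry about relaxation during the seconds needed for reopening. F′ and the following Fm′ fall within one second, so I will fit Fm/F′ − 1 against Fm/Fm′ − 1, leaf by leaf, using only reopened centres with actinic light off. That slope estimates open over closed quenching, and I will trust my direct ratio when they agree.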